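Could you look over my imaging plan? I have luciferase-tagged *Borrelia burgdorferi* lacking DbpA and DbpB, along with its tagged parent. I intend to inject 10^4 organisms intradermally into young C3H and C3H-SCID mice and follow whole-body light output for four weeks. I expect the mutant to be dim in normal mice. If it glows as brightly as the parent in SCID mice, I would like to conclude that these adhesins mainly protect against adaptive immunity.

Before booking the main imaging series, give small groups of SCID mice each strain at both 10^4 and 10^3 organisms. The dose that reveals this mutant's weakness in normal mice can conceal it in SCID mice, where it keeps level with its parent at about 10^4 yet lags at about 10^3. That dose effect rests on anecdote, so check it with your own stocks. A camera cannot reveal a difference in burden that the dose has erased.

Compare the strains on day 28. Confirm the images with tissue qPCR, because a dark mouse may simply be below the camera's detection limit. A dose is useful when the parent infects reliably and the mutant's burden is clearly lower.

If both doses pass, keep 10^4 for both hosts. If only 10^3 passes, image at 10^3, and give the normal mice that dose too so that host and dose are not confounded. If neither passes, go nearer the smallest dose at which the parent still infects before you credit the adhesins with countering adaptive immunity.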